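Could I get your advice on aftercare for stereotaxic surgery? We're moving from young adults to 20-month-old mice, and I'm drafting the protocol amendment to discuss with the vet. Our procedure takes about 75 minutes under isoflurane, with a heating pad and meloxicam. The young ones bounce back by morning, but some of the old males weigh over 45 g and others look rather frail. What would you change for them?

I'd plan for three days of active support and a week of daily checks, and propose these changes to the vet.

1. Record weight and body condition for a week beforehand, and introduce recovery gel then. Defer mice with ongoing weight loss or a condition score of 2/5 or lower.
2. Titrate isoflurane to breathing and reflexes, often 1 to 1.5%, since old mice need less. Keep heavy males' chests unrestricted, and lubricate the eyes.
3. Use feedback heating at 36.5 to 37.5°C, then warm half the cage overnight.
4. Give warm subcutaneous saline, 10 to 20 ml/kg, at surgery and daily as needed.
5. Keep meloxicam, typically 5 mg/kg daily for two to three days, but discuss reductions for obesity or renal risk. Add incisional bupivacaine, up to 2 mg/kg. Buprenorphine is useful for rescue or dehydrated mice, with breathing monitored.
6. Provide moist food on the floor and extra nesting, and keep compatible cagemates together.
7. Check twice daily for 72 hours. Call the vet at 10% weight loss, and agree on endpoints such as 15 to 20% loss, labored breathing or persistent immobility, with tighter limits for frail mice.

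Operate in the morning so you can watch recovery, and request 15 to 20% extra animals for attrition.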